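Sludge tests are intended to establish whether microbes consume a polymer. They record the loss of dissolved carbon, but some carbon can leave solution unmetabolised, probably as fragments clinging to solids. Consumption is then exaggerated.

Rehydration scores aim to measure water kept by the body. Calculated as intake minus urine, they also include water held in the bowel by unabsorbed carbohydrate. Each measure gives one component the credit for several.

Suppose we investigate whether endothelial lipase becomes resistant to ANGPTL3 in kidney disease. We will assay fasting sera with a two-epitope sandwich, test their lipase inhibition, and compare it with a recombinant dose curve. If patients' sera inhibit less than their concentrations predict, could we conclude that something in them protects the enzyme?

The prediction assumes that everything detected is effective. When inert material shares the signal, the expected effect is too large. Like bowel water, full-length ANGPTL3 monomer is counted without apparently doing the job. It seems to predominate in healthy serum, whereas recombinant protein is mostly active trimer. A shortfall could therefore arise with no protective factor at all.

Never read total ANGPTL3 off that curve. Measure trimers in patients and healthy controls, because their proportion in disease is unknown. Use the same monoclonal for capture and detection, and verify one early peak in size-fractionated serum, raised by wild-type spikes but scarcely by monomeric L124A. Pursue resistance only if patients' sera still inhibit less than control sera at matched trimer concentrations.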